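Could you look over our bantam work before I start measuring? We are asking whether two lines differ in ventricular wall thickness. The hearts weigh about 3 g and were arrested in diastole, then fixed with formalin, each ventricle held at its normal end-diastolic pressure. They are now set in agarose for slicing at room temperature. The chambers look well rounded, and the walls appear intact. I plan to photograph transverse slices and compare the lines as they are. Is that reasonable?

Yes, your preparation suits the question. Physiological filling becomes a hazard when a small heart is filled with embedding medium and frozen whole. The thin right wall can then split, probably because the contents expand while the tissue hardens. Your hearts were fixed under pressure and will be sliced at room temperature, so nothing freezes and there is no reason to reduce their distension.

Proceed with ordinary morphometry. Orient each block so that the blade passes at right angles to the heart's long axis, because a tilted slice overstates thickness. Cut at even intervals and include a scale in every photograph.

Choose one landmark for both lines, such as the last level toward the apex at which the muscular right atrioventricular valve is visible. Take about ten readings along each free wall and average them, ideally without knowing the bird's line. If heart sizes differ, divide by 2 × √(A/π), with A being the slice's total area.

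Compare the lines using each bird as one replicate, and state the fixation pressures in your methods.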